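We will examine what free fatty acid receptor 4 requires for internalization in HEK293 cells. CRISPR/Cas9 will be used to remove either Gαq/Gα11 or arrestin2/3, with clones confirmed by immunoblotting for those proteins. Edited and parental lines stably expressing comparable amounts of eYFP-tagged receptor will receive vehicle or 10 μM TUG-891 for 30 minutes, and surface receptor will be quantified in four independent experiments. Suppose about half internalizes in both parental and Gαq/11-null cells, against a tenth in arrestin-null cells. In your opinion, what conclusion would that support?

Removing arrestin2/3 cuts internalization from about 50% to 10%, a loss of roughly four fifths of the response, whereas removing Gαq/11 leaves it intact. Comparable receptor expression and identical treatment make those lines a fair comparison.

Edited clones can carry altered amounts of other G proteins, which blots for the targeted proteins would miss. For that to explain this pattern, though, an incidental change would have to abolish most endocytosis in the arrestin-null cells, or another G protein would have to replace Gαq/11 so well that internalization returned to the parental level. Neither is likely. Modest shifts in G protein abundance mainly affect second messenger responses, while phosphorylated FFA4 recruits arrestins, which link it directly to clathrin and AP-2. A high agonist concentration for 30 minutes also leaves little room for small differences in signalling sensitivity to matter.

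The result would support the conclusion that TUG-891-induced FFA4 internalization in HEK293 cells depends mainly on arrestin2/3 and does not require Gαq/11, with a small residual component that proceeds without arrestins.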